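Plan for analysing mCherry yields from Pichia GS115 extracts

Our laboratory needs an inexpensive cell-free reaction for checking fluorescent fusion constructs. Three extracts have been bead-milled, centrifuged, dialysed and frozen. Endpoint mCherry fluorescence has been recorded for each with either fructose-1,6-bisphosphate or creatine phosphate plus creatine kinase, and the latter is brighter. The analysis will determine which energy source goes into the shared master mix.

Before choosing, we will remake the extract and leave half undialysed. Dialysis probably washes out small molecules that glycolysis needs to use fructose-1,6-bisphosphate, which in crude Pichia extract can yield roughly twice as much as creatine phosphate. As that advantage is uncertain, we will compare both sources in both halves, starting at 20 mM with 35% extract, using mCherry and no-template controls. Restoring NAD and phosphate seems an inadequate replacement, and NAD can reduce crude yields. After tuning each source, we will adopt crude extract with fructose-1,6-bisphosphate if it performs at least as well across batches.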